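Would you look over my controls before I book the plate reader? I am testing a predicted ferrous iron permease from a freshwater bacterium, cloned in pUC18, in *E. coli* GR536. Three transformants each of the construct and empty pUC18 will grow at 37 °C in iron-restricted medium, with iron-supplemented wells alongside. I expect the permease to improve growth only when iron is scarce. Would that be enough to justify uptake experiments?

Yes, your controls suit the question. The concern with GR536 arises with pBAD30: the strain carries prophage ϕ80, and that empty vector promotes lysis which an unrelated insert can reduce, giving a false impression of rescue. You are using pUC18, which causes no marked increase in lysis in this host in iron-restricted medium at 37 °C. Empty pUC18 is therefore a fair reference, and the prophage alone is no reason to redesign anything.

Prepare the precultures identically, wash them to limit iron carryover, and start every well at the same density. Put both strains and both media on one plate, with medium blanks. Choose your growth measure beforehand, such as area under the blank-corrected OD600 curve, and treat each transformant as one replicate. Then compare the construct with empty vector in each medium.

Book the reader as planned. Take a reproducible advantage under iron restriction that fades with added iron as complementation, and proceed to uptake measurements to confirm transport.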